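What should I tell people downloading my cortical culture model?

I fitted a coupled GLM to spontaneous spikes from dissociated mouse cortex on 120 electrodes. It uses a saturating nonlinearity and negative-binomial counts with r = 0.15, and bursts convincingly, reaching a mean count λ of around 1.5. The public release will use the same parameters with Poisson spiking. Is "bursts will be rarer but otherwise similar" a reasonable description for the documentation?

Expect frequent, longer bursts instead. Your variance is eleven times Poisson at λ = 1.5, but nearly Poisson during quiet periods. Saturation mutes the high counts, leaving stretches of zeros that apparently extinguish bursts. Your swap makes those stretches scarce. "Rarer" describes what to expect from a Poisson refit, which alters the couplings.

To preserve your model exactly, multiply λ by an independent Gamma(shape r, scale 1/r) draw for every electrode and bin before Poisson sampling. Otherwise, simulate both versions and document their measured burst durations and rates, because existing evidence is only qualitative.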